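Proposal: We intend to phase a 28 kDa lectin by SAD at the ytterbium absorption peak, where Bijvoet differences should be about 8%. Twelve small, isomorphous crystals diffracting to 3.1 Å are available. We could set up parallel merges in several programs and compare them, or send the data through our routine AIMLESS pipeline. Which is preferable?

Review: Pooling small crystals to extract differences between paired measurements recalls a known difficulty. When a difference is no larger than the errors left after correction, repetition may never reveal it. That is probably why conventional scaling can lose the 1% signal of native sulfur SAD, while local scaling and anomalous weighting in phenix.scale_and_merge can recover it from the same data.

The difficulty requires a faint signal, however, and ytterbium supplies one about eight times larger. Conventional scaling routinely handles differences of that size. Take the AIMLESS route, index the crystals consistently, keep Friedel mates separate, and proceed to SHELXC and SHELXD without the parallel merges.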